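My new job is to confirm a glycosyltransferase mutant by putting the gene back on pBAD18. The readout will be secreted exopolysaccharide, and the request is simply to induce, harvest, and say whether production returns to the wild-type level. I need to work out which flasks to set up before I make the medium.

I cannot rely on induced flasks alone. Erwinia amylovora EAMY_2231 rescues secretion from uninduced pBAD18, yet looks like a failure once induced. I don't know whether my gene shares that behavior, so I'll test zero and 0.2% (w/v) arabinose, both glucose-free, against the mutant with empty vector.

If induction disappoints, I'll compare induced wild type carrying gene or vector. A loss of growth or polysaccharide per cell density would show harm, making the induced failure inconclusive. If uninduced rescue holds up on repetition, I'll call the mutant complemented.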